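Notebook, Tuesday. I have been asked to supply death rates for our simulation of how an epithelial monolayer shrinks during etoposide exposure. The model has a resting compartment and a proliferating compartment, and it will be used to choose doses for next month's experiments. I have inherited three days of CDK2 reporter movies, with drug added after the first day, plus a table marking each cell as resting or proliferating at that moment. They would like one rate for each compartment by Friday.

I should reread the traces after dosing before fitting anything. Etoposide can push proliferating cells into quiescence, and crediting their survival to the proliferating compartment would make cycling look too safe. I'll separate lineages that were already resting, those that converted and those that stayed active, then give the model a conversion rate too. Since converting requires surviving awhile, I'll estimate death rates from a fixed time after most conversions, using states assigned then. I'll also request p21 knockouts, which lack spontaneous quiescence. If resting protects, they should die more than wild type, beyond any vehicle difference.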